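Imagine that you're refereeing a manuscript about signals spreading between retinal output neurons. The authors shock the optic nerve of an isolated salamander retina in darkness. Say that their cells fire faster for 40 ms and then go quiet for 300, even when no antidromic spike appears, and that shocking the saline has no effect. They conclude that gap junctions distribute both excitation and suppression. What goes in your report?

A quick acceptance would credit gap junctions with excitation that they may not explain. Neither of those controls demonstrates a network source. Block the junctions in this preparation and the quiet period usually disappears, while the early firing carries on. Perhaps the shock makes the cell itself more excitable, though that remains a hypothesis.

So ask for the same cells before and during 100 µM meclofenamic acid, with each phase scored on its own. Have the authors confine their coupling claim to whatever disappears while antidromic spikes and baseline activity continue.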